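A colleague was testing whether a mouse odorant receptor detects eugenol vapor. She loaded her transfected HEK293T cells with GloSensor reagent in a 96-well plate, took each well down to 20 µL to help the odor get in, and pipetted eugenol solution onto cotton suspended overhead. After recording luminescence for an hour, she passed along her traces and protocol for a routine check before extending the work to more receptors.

I would repeat this with 50 µL left in each well, and keep that volume identical for all receptors and controls. Although a shorter path for the eugenol sounds helpful, reasoning from transport points the wrong way here. At 20 µL she should expect only roughly a third of the peak available at 50 µL. Drying, osmotic stress or loss of reporter substrate may be responsible, but the cause is unsettled. This guidance rests on few receptors, so she can confirm it by running both volumes, each with its own unstimulated wells.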